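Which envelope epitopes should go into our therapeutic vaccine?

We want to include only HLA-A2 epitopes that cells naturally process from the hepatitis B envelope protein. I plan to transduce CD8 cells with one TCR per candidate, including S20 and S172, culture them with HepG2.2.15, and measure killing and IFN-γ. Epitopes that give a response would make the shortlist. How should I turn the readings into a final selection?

A response arises when the target makes the protein, processes it and displays enough peptide on HLA-A2 to trigger your particular TCR. A silent well cannot tell you which requirement went unmet. Some S172 TCRs miss HepG2.2.15, yet at least one of them recognizes envelope-transfected HLA-A2 HeLa, infected HLA-A2 HepaRG and a HepG2 line that makes more envelope. Your rule could delete a naturally presented epitope. A good S20 response is no safeguard, although it comes from the same protein.

The first step below matters most.

1. Try targets that differ in both antigen level and cell background from the outset. Add a high-envelope line and an unrelated target, such as HLA-A2 HeLa transfected with the S gene, alongside the same cells without antigen. Advance any TCR that specifically recognizes processed antigen on one of them.

2. If a miss leaves you undecided, transfect the failing line with strongly expressed, full-length envelope carrying the matching epitope, alongside empty vector. Verify expression and read killing and IFN-γ. A restored response keeps the TCR, though it may need abundant antigen. Otherwise that line is uninformative, unless another TCR against the same epitope responds without added peptide.

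3. If you have several TCRs per epitope, you can rank them by function in transduced CD4 cells instead of multimer staining. Run CD8 cells too, since some S20 TCRs see HepG2.2.15 only there.

4. Confirm finalists on infected cells, because HeLa cannot establish liver presentation. One option is HLA-A2-transduced HepaRG, differentiated for four weeks in 1.8% DMSO and infected overnight at an MOI of 200 with 5% PEG. After ten days, add T cells for 44 hours without hydrocortisone. Measure IFN-γ, ALT release, HBeAg and viral DNA per well.

Abandon a TCR for nonrecognition only if it fails everywhere, including on a target known to present its epitope. Shortlist the epitopes confirmed on infected cells, even those that score nothing on HepG2.2.15.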